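On a quick reading, I'd have believed that disease genes occupy special places in interaction networks simply because they cause disease. But they concentrate in certain biological functions, which have distinctive connections regardless, and controls matched for function usually shrink the difference. What I take away is that a group can stand out through an accompanying trait that also moves the score.

That bears on this week's job.

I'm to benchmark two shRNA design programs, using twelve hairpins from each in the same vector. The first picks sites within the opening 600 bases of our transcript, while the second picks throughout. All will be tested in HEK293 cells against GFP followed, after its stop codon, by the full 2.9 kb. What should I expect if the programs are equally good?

Again the groups come with an accompanying trait. Program corresponds to disease status, site position to gene function, and leftover fluorescence to connectivity. Long inserts can understate knockdown, with sites far from GFP tending to look weakest, although the mechanism is uncertain. I'd expect the first program to come out ahead, and we might adopt it for no good reason.

Matching on position would leave me few hairpins from the second program, so I'll change the assay. The common full-length reporter can't guarantee an even contest. I'll make separate reporters of about 400–650 bp, each directly after the stop codon, and test every hairpin on its own fragment against that fragment's empty-vector control. I'll plot knockdown against junction distance before comparing the programs.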